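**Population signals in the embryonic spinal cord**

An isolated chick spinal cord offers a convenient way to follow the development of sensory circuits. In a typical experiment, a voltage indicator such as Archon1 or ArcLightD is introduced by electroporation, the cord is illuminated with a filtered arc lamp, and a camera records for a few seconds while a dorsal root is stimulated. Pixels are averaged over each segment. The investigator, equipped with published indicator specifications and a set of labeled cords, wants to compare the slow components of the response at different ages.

Begin by recording sweeps without stimulation in every field, using exactly the illumination and duration of the stimulated sweeps. Choose periods free of spontaneous activity, and collect enough to reserve one for testing. These records reveal the baseline drift, which cannot be inferred from an indicator's published photostability.

Archon1 illustrates why. It is very stable in single cells under a strong red laser, but a lamp excites it weakly, and a segment average includes all the other fluorescence in the tissue. Its recordings can therefore be dim, and they may lose several percent in a few seconds, roughly twice as much as those made with ArcLightD. Fading autofluorescence is a possible but untested explanation. The supporting evidence is sparse and comes from brain slices, so the order may differ in the cord or at other expression levels.

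Quantify the drift before applying any filter:

Percentage loss = 100 × (F_start − F_end) / F_start

Give resting brightness and absolute loss with this value, so that dimness can be distinguished from a greater loss of light. Then image unlabeled cords of each age through each filter set to estimate how much brightness and fading the tissue itself supplies.

Correct the responses as follows:

ΔF/F = (stimulated trace − unstimulated trace) / resting fluorescence

An exponential fitted outside the response may be subtracted instead, provided that the tail is generously excluded. Population signals last hundreds of milliseconds or more, and ArcLightD lengthens them. If the response fills the sweep, use the unstimulated trace.

Last, apply the chosen correction to the reserved sweep and confirm that it becomes flat. Slow components, or differences between ages, that are no larger than the residual should not be interpreted. Assess sensitivity separately, because an indicator can produce large responses and still drift by a greater amount during each sweep.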